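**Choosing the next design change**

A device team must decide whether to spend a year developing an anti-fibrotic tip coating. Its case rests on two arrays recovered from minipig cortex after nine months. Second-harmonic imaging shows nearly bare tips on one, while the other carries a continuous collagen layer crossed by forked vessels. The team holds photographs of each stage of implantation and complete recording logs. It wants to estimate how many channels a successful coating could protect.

The forked vessels deserve attention first, because they may predate the implant. Native pia is rich in collagen and can be stripped onto the tips as an array is withdrawn. Counting those tips would credit the coating with preventing scar that never formed, even if the vessels themselves were masked.

Before estimating any benefit, trace the vessels from the tip side and flip the tracing. Position it on the pre-insertion photograph using the array's documented location and orientation. Coinciding branches indicate original pia. This approach is only lightly tested, so verify that deliberately misaligned versions agree less well.

Next, consult the logs for channels under the matched layer. Large spikes persisting until recovery support tips that sat in cortex and acquired their covering on the way out. Poor recordings leave other explanations open, including incomplete insertion, which the coating would not address.

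Base the estimate on channels with declining signals and separate evidence of new growth, such as cellular collagen sleeves. Calculate it with and without unresolved channels, since a pial match cannot rule out accompanying scar.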